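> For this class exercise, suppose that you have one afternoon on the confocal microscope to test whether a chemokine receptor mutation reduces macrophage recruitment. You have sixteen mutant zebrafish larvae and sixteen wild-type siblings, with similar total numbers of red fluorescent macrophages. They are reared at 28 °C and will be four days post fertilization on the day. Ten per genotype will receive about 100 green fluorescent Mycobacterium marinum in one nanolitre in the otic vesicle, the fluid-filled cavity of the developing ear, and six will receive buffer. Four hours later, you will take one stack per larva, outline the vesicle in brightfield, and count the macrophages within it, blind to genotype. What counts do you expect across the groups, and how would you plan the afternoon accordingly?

Let's start from what we will write down, the number of red cells inside a brightfield outline. To be counted, a macrophage has to be available, sense the infection, travel to the ear, cross its wall and be there when we image. We care about sensing and travelling, so could another step set the number?

Availability seems an unlikely problem, since total macrophage numbers are similar. The needle wound and the stretch from a nanolitre will attract some cells, but the buffer groups measure that. Crowding could make cells hard to separate, although that requires many to get in, and confocal sections should resolve a handful.

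Getting in is harder to dismiss. From what I know of the anatomy, the ear at four days is a closed epithelial sac, partly divided by the developing canals, with few or no macrophages in its lumen. A cell could respond perfectly, reach the wall and still score zero at four hours. So a hundred bacteria need not mean dozens of macrophages. My rough guess is zero to two inside after buffer in either genotype, two to five in infected wild types, and one to three in infected mutants if the receptor matters, with some zeros throughout.

Could we see that difference? With means of three and two, and ten larvae each, counting noise alone gives a standard error on the difference of about 0.7. A loss of one third could easily be missed, even before injection variability. Waiting longer would use up the afternoon, but any cells gathered outside can be captured in the same stack.

Time could also change the count. Thirty-two larvae at five minutes each take nearly three hours, so imaging one genotype first could manufacture an effect.

I am fairly confident of low, overlapping counts, though much less sure of the exact values. I would stagger injections from late morning, interleaving the groups to match the imaging order, and frame each stack to include a fixed margin, say fifty micrometres. Let's make vesicle plus margin the main blinded count, decided beforehand, and record the interior separately.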